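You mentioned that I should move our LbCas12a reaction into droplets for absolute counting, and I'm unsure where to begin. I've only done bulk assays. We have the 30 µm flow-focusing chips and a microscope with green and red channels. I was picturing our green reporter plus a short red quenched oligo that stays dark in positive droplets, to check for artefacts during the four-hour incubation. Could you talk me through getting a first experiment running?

Start with a dilution series of known target and your green reporter, but use an inert red dye as the reference. Activated Cas12a would cut an ordinary red DNA oligo too, and even fully phosphorothioate or 2′-O-methyl versions may be cut over four hours. About 100 to 500 nM red fluorescent dextran will outline every droplet and help reveal shrinkage and uneven illumination.

1. Check the mix in bulk first. Try final concentrations of 50 nM LbCas12a, 60 nM guide and 1 µM reporter in your usual buffer with 0.1 mg/mL BSA. One molecule in a 30 µm droplet (14 pL) is about 120 fM, so that concentration should clearly beat the blank within four hours. If it doesn't, try 5 to 10 µM reporter or a better guide.
2. Prepare final target concentrations of 0, 10, 30 and 100 fM, giving ideally about 0, 8, 23 and 57% positives, plus 100 pM as an all-positive control. Use low-binding tubes.
3. Keep enzyme and target apart until the junction, because earlier cleavage brightens every droplet. With only one aqueous inlet, mix on ice and emulsify immediately.
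4. Use HFE-7500 with 2% fluorosurfactant in a hydrophobic chip. Start near 100 µL/h aqueous and 400 µL/h oil, practising with buffer until the droplets are uniform.
5. Incubate at 37 °C in closed tubes in the dark. Image monolayers in a sealed chamber at 0, 1, 2 and 4 hours with fixed exposures.
6. Find at least 10,000 droplets per sample in red, reject size outliers, and set the green threshold from the blank. Mean copies per droplet is −ln(fraction negative), which you divide by droplet volume. Measure the diameter carefully, since a 10% error shifts the concentration by about 30%.

Choose the earliest time at which the positive count levels off.

If you still want a dark red control, order it with locked nucleic acid (LNA) at every position, since partial substitution can leak within hours, and run it without the dextran. How well each chemistry protects may vary between assays, so first test 200 nM in bulk for longer than four hours, with and without 20 nM target. It should stay at its no-target baseline while the green reporter rises strongly.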